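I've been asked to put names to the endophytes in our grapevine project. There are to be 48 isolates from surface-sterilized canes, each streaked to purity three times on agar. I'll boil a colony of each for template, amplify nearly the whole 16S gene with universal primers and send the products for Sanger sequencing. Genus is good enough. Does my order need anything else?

If I were extracting ground cane, these primers would also copy chloroplast and mitochondrial genes. I'd then want a pilot and perhaps blocking oligos, checked against unblocked libraries since labs get mixed results. But my templates are purified colonies, so there is no grapevine DNA to compete and nothing to block.

I'll run the normal colony PCR with a no-template control, confirm single bands, sequence from both ends and compare the trimmed consensus with type strains. The universal primers are the only oligos I need to order.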